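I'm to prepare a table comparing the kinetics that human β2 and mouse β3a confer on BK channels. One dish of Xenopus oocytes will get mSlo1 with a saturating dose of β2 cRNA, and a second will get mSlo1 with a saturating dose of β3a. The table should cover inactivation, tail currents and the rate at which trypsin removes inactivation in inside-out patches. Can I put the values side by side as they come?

These two names make me pause, because mouse β3a contributes far less than its injected share when it is in the same oocyte as human β2. There they compete for the same four sites on each channel, and β2 has around a sixfold advantage per unit of cRNA. An assembly study of such mixtures needs excess β3a and a fitted effective ratio.

My oocytes will each contain just one kind of β subunit, so the two never draw on a common pool of channels. Given a saturating dose and no competitor, β3a fills nearly all its sites. Each dish will report the properties of the subunit I put in, and the ordinary procedure applies.

First, I'll inject both groups from the same oocyte batch at the planned doses and incubate them alike.

Second, I'll excise inside-out patches and use matching solutions, calcium, temperature and voltage protocols, since BK kinetics depend on the recording conditions.

Third, before applying any enzyme, I'll record depolarizing steps and fit the current decay to get each inactivation time constant. I'll also record the repolarization, where I expect a slow tail from β3a and no such tail from β2.

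Fourth, I'll apply the same trypsin concentration to both groups in timed exposures, recording after each until inactivation is gone. Fitting the loss of inactivation against cumulative exposure gives the digestion time constants. I'll allow longer for β2, which is digested about seven times more slowly.

Finally, I'll repeat this on patches from several oocytes per dish and summarize each quantity with its variability.

There is no mixture here whose composition needs estimating. I'll keep the doses as planned and enter the measured values directly in adjacent columns.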